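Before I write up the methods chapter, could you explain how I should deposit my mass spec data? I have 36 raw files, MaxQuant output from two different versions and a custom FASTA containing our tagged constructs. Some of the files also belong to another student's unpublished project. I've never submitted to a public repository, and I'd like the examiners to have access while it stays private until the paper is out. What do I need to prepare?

Deposit in PRIDE, which gives you a ProteomeXchange accession and keeps the data private, with reviewer access for your examiners. MassIVE is a good alternative if your lab already uses it.

1. Settle ownership with your supervisor and the other student. A dataset goes public as a whole, so leave out files that are only theirs. If you both rely on the same runs, agree on a release date or deposit those separately.

2. Choose the MaxQuant output behind your reported results. Ideally, use one version throughout, but if the thesis uses both, include each in a labelled folder. If either search included the files you're withholding, rerun without them, because the output contains their results. Do this before finalising figures, as your numbers may shift.

3. Gather the unmodified raw files, plus the zipped combined/txt folder and mqpar.xml for each search.

4. Include the exact FASTA you searched, noting the source database, release date and added constructs. Check that none of those constructs must stay confidential.

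5. Make a table linking each raw file to its sample, condition, replicate and search. SDRF is the preferred format.

6. Write a title, project description and short sample and data processing protocols, covering organism, instrument, enzyme, modifications, software versions and FDR. These can double as your methods draft.

7. Register with PRIDE and upload using its submission tool. MaxQuant text output normally goes in as a partial submission, which most journals accept. A complete submission needs mzTab or mzIdentML results with matching peak lists.

Allow a couple of weeks for upload and validation. You'll receive a PXD accession and reviewer access details, which you should test yourself. Cite the accession in the chapter, but send the login to the examiners separately so it doesn't end up in the library copy. When the paper is out, request release, and remember that citing the accession in a preprint or public thesis can trigger it earlier.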